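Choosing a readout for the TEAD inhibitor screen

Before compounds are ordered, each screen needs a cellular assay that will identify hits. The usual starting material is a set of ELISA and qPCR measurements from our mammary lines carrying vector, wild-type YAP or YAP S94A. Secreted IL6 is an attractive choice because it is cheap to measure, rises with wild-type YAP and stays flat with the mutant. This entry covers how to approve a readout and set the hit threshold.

1. Qualify the readout by knocking down TEAD under wild-type YAP. S94A disturbs association with SRF too, and IL6 can rise when TEAD is depleted. A screen for lower IL6 could therefore discard the compounds you want. Evidence for this is narrow and comes from basal-type cells, so test the actual screening line.
2. Cross vector and YAP with control and TEAD hairpins. Target all expressed paralogs at once to prevent compensation.
3. Require a fall in CYR61 and ANKRD1 as proof that TEAD output is down. CTGF is unsuitable because SRF also drives it.
4. Subtract vector from YAP in each background, then divide the knockdown difference by the control difference. Inspect viability and raw values, since sick cells or moving baselines distort this ratio.
5. Approve readouts near zero that recover with hairpin-resistant TEAD, which guards against off-target effects. Reject those near or above one. For intermediate values, improve the knockdown before deciding.
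6. Only then set the threshold from plate controls, for example three standard deviations below vehicle. If IL6 fails, evaluate ANKRD1 instead.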